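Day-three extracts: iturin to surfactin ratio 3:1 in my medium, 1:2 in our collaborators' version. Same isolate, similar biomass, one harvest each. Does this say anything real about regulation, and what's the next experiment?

It's a lead worth following, but it doesn't yet show regulation. A sixfold shift is larger than ordinary HPLC error, and medium composition is known to affect the lipopeptide balance. However, one harvest gives no measure of variation, so first check the absolute titres to see which product moved.

Timing is the main alternative. Surfactin usually accumulates around the end of exponential growth and can later decline, while iturin builds during stationary phase. Cultures with similar final biomass may have stopped growing a day apart. Recovery can also differ, because low pH or high calcium can put surfactin in the pellet, and foam carries it out of the liquid.

I'd do a replicated time course next:

1. Grow three independent precultures and split each between the two media in your lab, using your collaborators' actual ingredients and identical flasks, fill volumes and shaking.
2. Sample at 12, 24, 48 and 72 hours, recording biomass, pH and residual sugar. That gives 24 extracts. Freeze stabilised cell pellets too, so you can examine RNA without repeating the cultures.
3. Extract whole broth by one method and quantify both families against standards in one run, summing the same homologues. Spike a sample from each medium to check recovery.

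If the gap disappears, the original result probably reflected handling or culture variation. If the curves match once aligned by growth phase, it was timing. If production per unit biomass still differs, run RT-qPCR on srfAA and ituA with two validated reference genes. A matching transcript shift would support regulation, while unchanged transcripts would point towards precursor supply or product turnover.

To find the ingredient responsible, swap the differing components one at a time, starting with the nitrogen and carbon sources. If the original extracts were measured in different labs, exchange and rerun them before growing anything, since different standards or peak integration could explain part of the gap.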